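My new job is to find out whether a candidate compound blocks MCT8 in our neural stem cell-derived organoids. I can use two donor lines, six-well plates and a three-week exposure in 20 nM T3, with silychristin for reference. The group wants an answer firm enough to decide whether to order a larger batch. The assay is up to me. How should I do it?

My first thought is to look for reduced HR and KLF9 expression. But that would mean inferring the movement of a molecule from one of its remote consequences. Everything in between, including alternative carriers and degradation, has a say in the outcome, so I can't be sure even of its sign.

For these genes, the sign is known to be awkward. Prolonged high-dose silychristin plus T3 can give more transcript than T3 alone, and so can iopanoic acid, which inhibits deiodinases. I couldn't have deduced that, and it has no established explanation. Demanding a decrease could make me discard a real blocker, while an increase wouldn't tell me which process was affected.

I'll judge inhibition by how much T3 disappears from the medium, then. I need vehicle, T3 alone, organoid-free T3, and T3 with each of the candidate, 100 µM silychristin and 30 µM iopanoic acid. Inhibitors go on 24 hours ahead. I'll keep eight organoids in 4 mL and take medium for LC-MS/MS 48 hours after the last full change.

Depletion is 1 − (T3 with organoids / T3 without). I'll accept a run only if silychristin clearly lowers it, and check size and apoptosis, since less tissue also consumes less. Then I'll calculate 3,3′-T2 as a share of itself plus 3′-T1. If the candidate reduces depletion and leaves that share near the control's, around 40%, I'll favour transport inhibition. Above 90%, I'll suspect the deiodinases.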